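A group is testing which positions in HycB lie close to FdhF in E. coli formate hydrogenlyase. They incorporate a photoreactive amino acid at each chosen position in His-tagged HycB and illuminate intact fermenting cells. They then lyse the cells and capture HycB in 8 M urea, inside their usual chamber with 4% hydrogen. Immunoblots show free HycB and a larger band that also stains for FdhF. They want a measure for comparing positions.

The larger band forms when light creates a covalent bond inside the cell. Its share of HycB is therefore approximately occupancy multiplied by crosslinking probability, both fixed before lysis. Native purification under hydrogen loses noncovalently bound FdhF, which is why contacts in the purified complex are studied in air. These contacts are already locked in, so the chamber can stay.

From unsaturated anti-His signals, calculate linked/(linked + free) for each position and compare with unilluminated controls. A light-dependent band supports proximity, although a missing band does not exclude it.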